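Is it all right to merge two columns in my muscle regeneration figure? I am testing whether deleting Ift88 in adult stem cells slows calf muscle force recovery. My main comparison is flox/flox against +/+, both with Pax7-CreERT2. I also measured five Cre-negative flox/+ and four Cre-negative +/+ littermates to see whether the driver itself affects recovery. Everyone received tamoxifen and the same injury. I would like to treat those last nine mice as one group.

Check Cre status first: all nine are Cre-negative, so go ahead and merge them. Trouble arises when flox/+ mice carry the driver and receive tamoxifen, because deleting one Ift88 copy can reduce stem cell ciliation and regeneration. Using those animals as controls makes the knockout effect look smaller. Without Cre, tamoxifen deletes nothing, and your flox/+ mice keep both working copies. Compare the merged group with the Cre-positive +/+ mice to assess the driver, and leave your main knockout comparison as it is.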